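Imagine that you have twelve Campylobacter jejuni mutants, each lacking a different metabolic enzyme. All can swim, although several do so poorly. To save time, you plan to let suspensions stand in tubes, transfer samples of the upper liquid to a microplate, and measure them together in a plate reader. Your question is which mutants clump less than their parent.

The natural first move is to put the whole panel in PBS. But a reader can only report differences that develop in the tubes, and cells with partly impaired flagella may settle just like the parent in PBS. Plain Mueller-Hinton broth can conceal them too. You could discard the very mutants you wanted.

So include Mueller-Hinton broth containing 0.002% Tween-20. Set up triplicate glass tubes with 5 mL at OD600 1.0, with the parent and an aflagellate control. Remove the top millilitre immediately, leave the tubes still at room temperature, and sample again at 24 hours. Waiting two days can let slow strains catch up. Read equal well volumes against matching blanks, and express the fall in OD as a percentage of the starting value.

Why detergent? It may weaken adhesion enough to expose differences in rate, though that is untested. Nor do we know how widely the recipe applies. Pilot all three liquids, fix your conditions, repeat, and report each one. Then check candidates by complementation and flagellar counts.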